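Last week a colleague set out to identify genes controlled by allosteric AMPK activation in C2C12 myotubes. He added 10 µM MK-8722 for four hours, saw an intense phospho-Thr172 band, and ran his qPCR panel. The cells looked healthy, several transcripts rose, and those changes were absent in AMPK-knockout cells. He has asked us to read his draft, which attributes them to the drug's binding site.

The attribution is premature. At 10 µM, MK-8722 can reduce respiration in healthy-looking cells, allowing AMP to activate AMPK as well. His intense Thr172 band is a warning of this, though not proof, and the knockout abolishes either route. He should repeat the four-hour treatment across 0.1 to 10 µM, blot for phospho-ACC, phospho-raptor and phospho-Thr172, and take the lowest dose at which the substrates respond strongly while Thr172 barely changes. That will probably be around 1 µM or lower. His claim should cover only transcripts that still respond there.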